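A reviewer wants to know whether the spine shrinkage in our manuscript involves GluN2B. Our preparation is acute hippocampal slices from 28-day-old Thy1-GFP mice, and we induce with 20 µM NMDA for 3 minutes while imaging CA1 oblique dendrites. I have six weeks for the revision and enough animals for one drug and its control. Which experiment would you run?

Most people would add Ro 25-6981, show a smaller NMDA receptor current, and see whether the spines still shrink. They will, even at 30 µM with half the current gone, and you would wrongly tell the reviewer that GluN2B is unnecessary. In your preparation, agonist-bound GluN2B drives shrinkage through its intracellular tail without requiring ion passage.

Spend your animals on conantokin-G, which competes with agonist at GluN2B. Alternate vehicle slices with slices given 2 µM, allowing 40 minutes of exposure before you record. Include it in the NMDA solution and the wash as well. Collect your baseline stacks, induce as usual, and return to the same spines for an hour. Controls should lose around 15% of their volume, and treated spines just a few percent.

Conantokin-G also inhibits receptors containing both GluN2A and GluN2B, so it won't identify which assembly is responsible. Word your reply as pharmacological support for a requirement for GluN2B-containing receptors, and put that comparison in the revised figure.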